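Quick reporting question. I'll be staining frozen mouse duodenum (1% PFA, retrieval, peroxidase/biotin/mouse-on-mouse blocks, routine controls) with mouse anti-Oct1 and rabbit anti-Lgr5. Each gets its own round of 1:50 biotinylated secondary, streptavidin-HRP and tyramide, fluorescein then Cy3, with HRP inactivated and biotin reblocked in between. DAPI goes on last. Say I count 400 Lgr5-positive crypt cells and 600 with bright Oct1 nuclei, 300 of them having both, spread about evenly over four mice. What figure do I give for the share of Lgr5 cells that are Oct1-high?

The denominator is the 400 Lgr5-positive cells, and the numerator is the 300 that also have bright Oct1 nuclei. What needs checking is whether those double positives could appear without true co-expression, since the microscope detects deposited tyramide and anything else that fluoresces.

Autofluorescence or nonspecific secondary binding could light up one cell in both channels. Duodenum offers Paneth granules, endogenous biotin, peroxidase and mouse immunoglobulin as sources. However, lowering the result by ten percentage points would require about 40 Lgr5 cells to be falsely scored as Oct1-high, or over 100 cells to be false in both channels. These backgrounds are mainly cytoplasmic or in the lamina propria, whereas Oct1 is scored in DAPI-defined epithelial nuclei. They would also persist without primary antibody. With the stated blocks and clean routine controls, an error that large is unlikely.

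Carryover between rounds is the other candidate, because surviving HRP or exposed biotin could deposit Cy3 at the first antibody's sites. If the second antigen were absent, Cy3 would then simply copy the fluorescein pattern, even with the second primary omitted. HRP inactivation and biotin reblocking address both routes, and the primaries come from different species. Nuclear Oct1 is also readily distinguished from membranous or cytoplasmic Lgr5, so a copied pattern would be conspicuous.

The figure to report is 300/400, or 75% of Lgr5-positive crypt cells being Oct1-high. Because the counts are spread about evenly, the pooled value should be close to the mean of the four mice. Give the per-mouse spread with n = 4 and state the threshold used for bright nuclei. The other ratio, 300/600 or 50%, is the share of Oct1-high cells that are Lgr5-positive.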